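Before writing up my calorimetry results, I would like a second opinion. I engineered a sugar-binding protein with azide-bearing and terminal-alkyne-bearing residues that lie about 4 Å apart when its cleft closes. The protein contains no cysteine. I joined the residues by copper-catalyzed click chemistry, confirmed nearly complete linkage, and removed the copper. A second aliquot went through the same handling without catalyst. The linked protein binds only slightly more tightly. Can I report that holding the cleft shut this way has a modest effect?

Yes, provided the difference exceeds your measurement uncertainty. A small effect is misleading when much of the control is already locked. That can happen with two cysteines placed about 4 Å apart, which may oxidize spontaneously and apparently stay bonded in routine DTT. One would then establish the baseline by raising the reductant concentration alongside a sample with a nonreducible link.

Your spacing is similar, but your protein has no cysteine and cannot make a disulfide. An azide and an unstrained terminal alkyne ordinarily react extremely slowly at room temperature without catalyst, so the mock-treated aliquot is the appropriate unlinked control. A DTT series would have nothing to open.

Analyze the data as usual. Make sure both samples and the sugar were in matched buffer at the same temperature, subtract the heats of dilution, and fit each titration. Divide the control's dissociation constant by that of the linked protein to obtain the gain in affinity. Report that value with its replicate uncertainty, describing it as the effect of this particular link.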